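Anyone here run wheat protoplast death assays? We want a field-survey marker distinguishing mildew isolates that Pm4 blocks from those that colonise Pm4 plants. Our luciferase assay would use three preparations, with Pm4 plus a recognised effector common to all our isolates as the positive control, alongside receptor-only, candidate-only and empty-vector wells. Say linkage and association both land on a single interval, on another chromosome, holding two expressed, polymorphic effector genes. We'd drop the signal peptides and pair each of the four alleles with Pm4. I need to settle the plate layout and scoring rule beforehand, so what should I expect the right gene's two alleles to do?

If the interval encodes something Pm4 recognises, the allele from blocked isolates should lower luciferase with Pm4, and the allele from colonising isolates should not. Your receptor-only and candidate-only wells would exclude autoactivity and toxicity, and three preparations would show whether the effect repeats.

But your positive control complicates that expectation. Every isolate carries an effector that Pm4 recognises, including those that colonise Pm4 plants. Assuming they express it, those isolates must somehow escape the response it triggers, and your mapping places the difference on another chromosome. A suppressor of that recognition or response is therefore a better first hypothesis than a second recognised effector. In that case, neither allele of the right gene would kill cells when paired with Pm4 alone. All four pairings could look negative while every control behaved perfectly, because the test wells contained no response to suppress.

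Keep those pairings, and add each allele to Pm4 plus the known effector in every preparation. Compare these wells with Pm4 plus effector plus an irrelevant protein, holding total DNA and each shared plasmid constant so that competition for expression does not masquerade as rescue. Use an effector dose giving clear but submaximal death, since an overwhelming response could hide suppression. Normalise each three-component well to the corresponding Pm4 plus candidate or irrelevant-protein well, and treat preparations as the replicates. Score suppression when the colonising allele restores signal above both its counterpart and the irrelevant-protein control in all three. Should a blocked-isolate allele instead cause Pm4-dependent death in the simple pairing, score that as recognition.

My expectation is that neither allele will trigger death with Pm4 alone, and that with the known effector present, the colonising allele will rescue luciferase while the other rescues weakly or not at all. Lay out the plate for that contrast, and build the marker on the gene that shows it.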